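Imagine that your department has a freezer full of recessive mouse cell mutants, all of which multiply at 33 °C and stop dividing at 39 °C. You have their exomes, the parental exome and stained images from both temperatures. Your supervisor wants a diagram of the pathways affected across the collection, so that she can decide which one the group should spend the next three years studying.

Your diagram depends on which genes you blame. Keep only missense changes in essential genes, and you may erase whole pathways that cells need only when hot. So retain stops, frameshifts and splice-site changes, and never mark a gene down for being dispensable at 37 °C. Shorten each line's list of new homozygous or hemizygous variants by matching gene function to the defect in its images. We don't know how often complete loss is responsible, so test both nulls and potentially heat-labile candidates by cDNA rescue. Then draw your pathways.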